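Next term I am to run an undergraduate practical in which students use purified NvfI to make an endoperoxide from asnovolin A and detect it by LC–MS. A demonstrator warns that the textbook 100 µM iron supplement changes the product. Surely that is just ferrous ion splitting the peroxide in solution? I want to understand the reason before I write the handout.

The switch itself is solid: supplemented NvfI gives a hemiacetal isomer of identical mass, while unsupplemented enzyme gives mainly endoperoxide. My explanation is less secure. Splitting by free iron is the more plausible account, but an altered reaction within the enzyme would fit too, so the handout should offer both as hypotheses.

Students checking only the mass would miss the difference entirely. I will supply enzyme purified without EDTA, write the main protocol with no added iron, and have each pair run one supplemented tube and compare retention times.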